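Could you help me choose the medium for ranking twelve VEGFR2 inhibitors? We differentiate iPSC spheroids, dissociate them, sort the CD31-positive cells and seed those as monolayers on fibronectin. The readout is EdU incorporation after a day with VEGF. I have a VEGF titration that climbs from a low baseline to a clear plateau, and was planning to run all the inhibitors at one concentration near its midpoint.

Go ahead with that single concentration. Screening with and without growth factors matters when mixed stem cell spheroids in gel build vessels either way, by routes with different drug sensitivities. You have sorted endothelial monolayers, so there is no alternative route of network assembly to miss, and your titration shows a usable VEGF response.

Hold VEGF near its half-maximal dose and run a dilution series of each inhibitor. Include VEGF-plus-vehicle and no-VEGF wells on every plate to define the assay window, then fit the curves and rank by IC50.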